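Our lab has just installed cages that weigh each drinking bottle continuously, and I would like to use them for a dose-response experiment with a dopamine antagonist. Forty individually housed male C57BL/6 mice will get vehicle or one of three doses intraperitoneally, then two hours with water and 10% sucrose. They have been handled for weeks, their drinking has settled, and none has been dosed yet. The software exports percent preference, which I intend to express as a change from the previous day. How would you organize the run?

Set aside roughly two weeks to get the mice used to daily injections, and export the two bottle weights separately. Even a tame mouse may drink extra water after an unfamiliar injection while taking its usual sucrose. Your software calculates 100 × sucrose / (sucrose + water), so an extra half milliliter of water beside 2 mL of sucrose costs about twenty points. Your day-to-day change would mix that loss with any action of the antagonist.

1. Run bottles in an empty cage and subtract their losses. A balance counts escaped drips as drinking, which matters when true water intake is tiny.
2. Collect three or four uninjected sessions to establish the ranges for water, sucrose and preference.
3. Give a real intraperitoneal vehicle injection immediately before the session every day, with no break before the drug day. This is the most important step. The response tends to fade with daily injections, but it can recur each time when they are given on alternate days.
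4. Plot water intake from the injected sessions. Proceed once water and preference have stayed within their uninjected ranges for three days in a row, and extend the routine if they have not. Stable sucrose, stable total intake and normal drinking on a day off tell you nothing reliable about readiness.
5. Make the final vehicle sessions your baseline, and run the vehicle group alongside the three doses.
6. Analyze water and sucrose against dose before turning to preference. If water climbs in all four groups, suspect the injection, habituate further and retest. A preference loss without a fall in sucrose intake is not enough to claim reduced reward.

The evidence behind this schedule is limited. The three-day rule is unvalidated, stress is only the presumed cause, and the benefit of daily spacing has not been separated from simply having had more injections. Your first few vehicle sessions will show how large the response is in these cages.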